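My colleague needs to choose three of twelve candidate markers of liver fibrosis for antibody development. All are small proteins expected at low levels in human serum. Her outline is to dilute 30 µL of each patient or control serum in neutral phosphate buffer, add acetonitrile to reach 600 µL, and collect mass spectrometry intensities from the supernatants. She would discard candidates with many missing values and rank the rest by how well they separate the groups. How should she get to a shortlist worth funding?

She should settle the diluent before ranking anything, or her filter may discard good markers that went into the pellet. At her twentyfold dilution, water with 60–65% acetonitrile clears most abundant protein and leaves small, scarce markers mostly dissolved as a group. PBS or 50 mM phosphate at pH 7.5 removes that window, which makes her similar buffer a poor default. Normalising intensities cannot restore a lost protein.

I recommend 30 µL serum, 210 µL water and 360 µL acetonitrile, held for one hour at 20 °C and spun for 10 minutes at 12,000 × g.

Candidates can differ, so she should first spike a pool with all twelve intact proteins and compare water, her buffer and 140 mM NaCl. She should measure each candidate and albumin in dried supernatants and pellets redissolved in one buffer. Her phosphate stays only if it rivals water on both recovery and depletion. Candidates lost throughout need a screen of 45–70% acetonitrile in water before being rejected. She should then apply her filter and ranking to those with demonstrated recovery.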